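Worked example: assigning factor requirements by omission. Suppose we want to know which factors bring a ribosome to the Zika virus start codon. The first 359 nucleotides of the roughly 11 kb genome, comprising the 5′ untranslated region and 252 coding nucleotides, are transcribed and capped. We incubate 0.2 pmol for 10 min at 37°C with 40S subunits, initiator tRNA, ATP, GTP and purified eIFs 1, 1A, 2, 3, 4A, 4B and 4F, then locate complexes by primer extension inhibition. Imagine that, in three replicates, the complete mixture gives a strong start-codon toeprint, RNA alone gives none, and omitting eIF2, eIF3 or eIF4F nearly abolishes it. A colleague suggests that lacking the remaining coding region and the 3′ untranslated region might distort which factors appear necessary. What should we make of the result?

Let's go round the tube and ask what else each ingredient does. The cap recruits eIF4F, as the real genome's cap does. ATP and GTP also bind magnesium, which affects folding, but they are equal across omissions, as are the tube surface and warm incubation. Factor stocks bring salt and glycerol, but small buffer differences would hardly erase three separate signals. Primer and reverse transcriptase can report RNA structure or bound protein as a stop, yet RNA alone gives none, and a correctly placed band needing eIF2 points to a 48S complex.

Now we come to the truncation. We retain the cap, the whole leader and 252 coding nucleotides, far more than a ribosome covers, including the nearby coding hairpin. We lose pairing with the 3′ end, which could change initiation efficiency. To overturn our assignments, however, the missing RNA would have to replace a factor's job, such as delivering initiator tRNA or recruiting the 40S subunit. Nothing here suggests that, and the fragment reasonably represents the open 5′ end.

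We should therefore accept the result: efficient 48S assembly at the Zika start codon on this capped RNA requires eIF2, eIF3 and eIF4F, as expected for canonical cap-dependent scanning. Regulation by the distant 3′ end is a separate question.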